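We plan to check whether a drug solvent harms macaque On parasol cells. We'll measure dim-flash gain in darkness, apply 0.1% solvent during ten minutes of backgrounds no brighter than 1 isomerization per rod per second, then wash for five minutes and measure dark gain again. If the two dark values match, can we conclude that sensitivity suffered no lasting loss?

Most people would ask about bleaching, but 600 isomerizations at most is trivial for a rod holding tens of millions of pigment molecules.

My concern is that your before and after tests have different lead-ins, quite apart from solvent. Organisms bring recent conditions into a measurement. Predatory bugs lately given rich food eat little poor prey even when offered nothing else, probably because they still have reserves.

Your backgrounds are that earlier meal. In darkness, a circuit nonlinearity holds weak parasol responses down, leaving gain slightly short of maximum, and this suppression seems to slacken after light. The resulting rise could cancel a real loss, so matching values would not clear the solvent. Nobody has established that five minutes resets it.

Take your dark data once, before any background. Then measure gain near 0.05 isomerizations per rod per second, where weak responses scale linearly. Repeat that reference with the same flashes before solvent, between backgrounds and after washing, and compare its change with that in solvent-free recordings.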